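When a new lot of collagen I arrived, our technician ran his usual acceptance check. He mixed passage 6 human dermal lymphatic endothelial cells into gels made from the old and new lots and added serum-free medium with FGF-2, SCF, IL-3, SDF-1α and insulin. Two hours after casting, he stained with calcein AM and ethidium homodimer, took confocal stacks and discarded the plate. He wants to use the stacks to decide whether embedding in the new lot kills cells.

The check suits his question, and he can analyze it in the normal way.

This pairing of cells and medium becomes a problem when the goal is a tube network. Over two or three days, dermal lymphatic cells given only those factors mainly assemble into cords that appear to disintegrate. Getting open lumens calls for forskolin, IBMX, SB239063 and tubacin as soon as the gel has set. His experiment ended at two hours, well before a network could form or regress. Leaving out the drugs therefore takes nothing away from a count of cells that survived embedding.

He should complete the work as follows.

1. Confirm from his notes that both lots were used at the same collagen concentration, were properly neutralized, and received cells from one suspension.
2. Set the thresholds for both dyes, ideally with a deliberately killed sample imaged at the same settings, and hold them constant across lots.
3. Select matching depths and positions in each gel, with the lot labels hidden.
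4. Count calcein-positive cells without nuclear ethidium staining as live, and cells with ethidium-positive nuclei as dead. Count each cell once, even when it spans several slices. Rounded cells are normal this early.
5. Calculate percent viability for each gel as 100 × live / (live + dead).
6. Compare the lots against the laboratory's existing acceptance limit, using gels rather than individual fields as replicates.
7. If the new lot falls short, check the pH and salt concentration of the mixture and repeat the casting before rejecting it.

If it meets the limit, he can record that the new collagen causes no unacceptable immediate cell death. That conclusion covers survival during embedding, which is what he set out to assess, and he has no reason to repeat the check in a different medium.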